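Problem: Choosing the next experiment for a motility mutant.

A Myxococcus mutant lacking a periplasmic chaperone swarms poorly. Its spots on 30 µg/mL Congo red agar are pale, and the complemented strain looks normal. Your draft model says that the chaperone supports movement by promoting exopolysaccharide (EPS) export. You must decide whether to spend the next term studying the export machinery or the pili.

Verify the EPS defect before committing to export. Count colonies from dilutions of parent and mutant with and without Congo red, then compare their ratios of CFU/mL with dye to CFU/mL without. Stain separately with calcofluor white and trypan blue, requiring comparable growth and a poorly staining negative control.

Congo red can suppress envelope mutants, producing pale spots that complementation rescues even when EPS is normal. If survival drops but both other stains look normal, these spots give your export model no support. If both stains are weaker, EPS remains worth pursuing.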